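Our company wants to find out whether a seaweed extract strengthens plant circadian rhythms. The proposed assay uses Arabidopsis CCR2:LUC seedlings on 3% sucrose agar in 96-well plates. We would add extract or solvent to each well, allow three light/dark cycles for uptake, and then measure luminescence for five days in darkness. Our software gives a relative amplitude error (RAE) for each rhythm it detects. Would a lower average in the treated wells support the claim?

It would not be enough, because your controls may deteriorate during uptake. Seedlings kept in wells through extra light/dark cycles tend to damp faster once in darkness. With three cycles, be prepared for peaks about three hours late and for roughly a quarter of controls to yield no fit. An extract that merely prevented this would appear to strengthen and advance the clock.

Here is how I would build the assay.

1. Establish a baseline with no wait. Entrain on growth plates, load roughly six-day-old seedlings late in their day, and start measuring at dusk.
2. Alongside that baseline, run solvent controls that have spent one, two or three cycles in the wells. All must be equally old when recording starts.
3. Pick the briefest exposure that is workable, and use it for both extract and solvent. Offset sowing and loading dates for separate runs. To obtain N fits with a failure fraction f, load about N / (1 − f) seedlings.
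4. Run FFT nonlinear least squares on a fixed window of no fewer than three cycles. Read phase at the second circadian peak, and express precision as the standard deviation of period.
5. Give the failure percentage for each group, then score every failure as RAE = 1. The mean becomes (sum of fitted RAEs + number of failures) / total seedlings, with high values meaning poor rhythms. Averaging only detected rhythms conceals the worst wells.
6. Compare damping and each score across waiting times. If treated seedlings only match the no-wait baseline, the extract may simply be protecting them from the assay conditions.

Salicylic acid can limit the decline, but do not add it as a routine fix, since it can itself alter period and phase. Also, these expectations come from just one laboratory, so let your own solvent series set the numbers.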